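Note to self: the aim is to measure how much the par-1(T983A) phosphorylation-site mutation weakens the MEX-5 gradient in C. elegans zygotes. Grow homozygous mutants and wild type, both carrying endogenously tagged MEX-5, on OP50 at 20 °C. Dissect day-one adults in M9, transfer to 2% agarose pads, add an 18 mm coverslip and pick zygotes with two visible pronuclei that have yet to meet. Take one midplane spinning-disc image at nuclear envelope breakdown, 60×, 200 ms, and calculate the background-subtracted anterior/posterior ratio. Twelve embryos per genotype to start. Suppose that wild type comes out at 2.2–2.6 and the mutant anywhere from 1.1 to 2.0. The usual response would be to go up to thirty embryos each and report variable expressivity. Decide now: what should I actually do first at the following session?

The mutant runs from almost no gradient to nearly normal, so before calling that variable expressivity we should ask whether our handling could generate the spread. More embryos would describe it more precisely without telling us its source.

Measurement noise is a poor candidate, because the same tag, optics and analysis give a tight wild type. Staging matters while the gradient develops, but we image every embryo at nuclear envelope breakdown. The animals are homozygous and matched for age and growth temperature, which removes the obvious differences between mothers. M9 could stress very young zygotes, but the eggshell and permeability barrier have normally formed by the time we see two pronuclei.

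The mount is harder to dismiss. A coverslip on an agarose pad compresses embryos by an amount that varies with pad thickness and liquid volume, and ours sit there from before pronuclear meeting until imaging, while the gradient is being built and maintained. Compression changes cell geometry and cortical flow. The tight wild type seems reassuring, but it only shows that an intact polarity system tolerates the mount. T983 is the site through which aPKC excludes PAR-1 from the anterior cortex, so we have removed one of the mechanisms that make polarity robust. The mutant could therefore respond to differences in squeezing that wild type ignores. If so, both its spread and its mean would partly reflect our slides, and the mean is what we set out to measure.

We have not shown that this happens, and a weakened polarity system could be intrinsically variable. However, thirty embryos on the same pads cannot separate those explanations, whereas one session with a different mount can begin to. If uncompressed mutants cluster or shift while wild type stays put, we should measure the effect without compression. If they look the same, variable expressivity becomes a fair reading.

I am unsure that compression is the cause, but confident that it is worth testing first. Next session, we image about a dozen embryos per genotype uncompressed, using spacers thicker than the embryo (say 45 µm beads), interleaved with ordinary pad mounts and with everything else unchanged.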